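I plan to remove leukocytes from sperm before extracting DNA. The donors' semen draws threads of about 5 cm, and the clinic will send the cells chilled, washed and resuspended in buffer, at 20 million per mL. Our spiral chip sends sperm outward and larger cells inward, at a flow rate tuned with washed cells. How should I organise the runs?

Most people would worry that pumping harms motility, but sperm destined for DNA extraction needn't swim.

The more interesting point is that a separator tuned in clean liquid will receive cells from a stringy secretion. Structured material can outlast dilution and disturb where particles travel. With unwashed viscous semen, leukocyte-sized particles initially leave with the sperm, probably because gel collects at the inner wall and displaces them, so the first pass or two mainly condition the fluid.

That requires the seminal material to enter the chip. Your clinic washes it away, and washed cells separate well immediately. The 5 cm thread describes a fluid that you won't be loading.

Dilute to your usual cell concentration, run at the established flow rate, and collect the outer output. Count sperm and leukocytes as you normally would, and repeat only if your purity target demands it. You can treat the first pass as real purification, with none set aside for conditioning.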